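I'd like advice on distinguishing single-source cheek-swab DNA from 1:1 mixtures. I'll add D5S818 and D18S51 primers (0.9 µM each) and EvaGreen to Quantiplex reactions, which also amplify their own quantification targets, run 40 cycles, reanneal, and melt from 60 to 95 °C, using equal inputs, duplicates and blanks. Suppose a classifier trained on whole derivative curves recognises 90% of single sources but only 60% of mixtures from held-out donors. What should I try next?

I'll follow the second donor's alleles from the tube to the classifier. At 1:1, with ample swab DNA, they should amplify reliably, but they then share reagents and dye with the kit's products. EvaGreen binds those too, and the kit's own fluorescent labels may contribute to the melt channel. Could that cause the missed mixtures? It would have to swamp the repeat signals or vary as much as the mixture signature does. With equal inputs and the same chemistry throughout, it should be mostly a constant background that the classifier encounters in training. The repeat primers are also plentiful, so I doubt this is the main limit. Blanks lack the human quantification product, however, so I would check it with a few DNA samples run without the added primers.

Next, the alleles reanneal, and here I see a larger loss of information. Mixtures form heteroduplexes, but so do single-source heterozygotes, and stutter adds more. Alleles one repeat apart melt very similarly, and two donors often share alleles. The final curve therefore blends everything into a few broad features, and a mixture with only two or three distinct alleles per locus can easily resemble one person. That overlap could plausibly account for much of the missing 40%.

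Finally, the classifier may favour single sources if they dominate training. The 90% and 60% split could partly reflect its threshold, although moving that only trades one error for the other.

I would next genotype the donors and compare missed mixtures with their allele counts and spacing. Then I'd retrain with balanced classes and many more distinct donor pairs, keeping test donors separate and choosing a threshold that favours catching mixtures. If misses concentrate among similar genotypes, as I expect, I'd add another highly polymorphic locus with a separate melting range. I would keep the Quantiplex format unless the primer-free comparison shows large, variable overlap, and treat the assay as a screen ahead of STR typing.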